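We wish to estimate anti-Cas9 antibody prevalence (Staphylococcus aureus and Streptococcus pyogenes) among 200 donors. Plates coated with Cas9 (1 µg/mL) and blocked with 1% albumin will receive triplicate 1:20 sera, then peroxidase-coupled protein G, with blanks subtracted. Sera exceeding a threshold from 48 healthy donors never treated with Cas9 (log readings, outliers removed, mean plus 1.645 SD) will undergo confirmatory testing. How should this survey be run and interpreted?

I first want to know what distinguishes the 48 threshold donors from the 200 being surveyed. Never having received Cas9 does not make someone antibody-negative, because S. aureus and S. pyogenes commonly colonise or infect people. Both groups have presumably had the same natural exposure, which is the very thing the survey is measuring.

The mean plus 1.645 SD marks roughly the 95th percentile of the reference distribution. If the groups are alike, I expect about 5%, or ten of the 200, to exceed it, whether antibodies are absent or widespread. Removing outliers helps if positives are few and well separated, and would raise that fraction somewhat. It cannot remove a broad, overlapping positive population, which lifts both the mean and the SD. Confirmation then removes false positives but never recovers the true positives screened out.

Could I use the blanks to set the threshold instead? Serum at 1:20 still contains roughly 0.5 mg/mL IgG, and its nonspecific binding varies by donor, so that would overcall positives. Antibodies to the albumin blocker or to bacterial impurities in the Cas9 could add signal too. I need a negative that retains each serum's background while losing its Cas9-specific binding.

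I would therefore preincubate the reference sera with excess soluble, highly purified Cas9, titrated until inhibition plateaus, and derive a separate screening threshold for each orthologue from those competed readings. I would confirm positives by comparing Cas9 competition with competition by an unrelated protein made in the same host, and include albumin-only wells and a positive antibody spiked into serum. With only 200 donors, running everyone with and without competitor is also practical. Report the confirmed fraction for each Cas9 as IgG prevalence at the demonstrated sensitivity. The original threshold would identify only unusually high responders and could substantially underestimate prevalence.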